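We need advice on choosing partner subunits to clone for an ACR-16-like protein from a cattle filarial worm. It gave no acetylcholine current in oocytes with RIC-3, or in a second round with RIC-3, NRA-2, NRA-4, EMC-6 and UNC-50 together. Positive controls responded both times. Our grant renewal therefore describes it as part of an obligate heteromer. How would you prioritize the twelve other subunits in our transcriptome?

Hold off on cloning, because you have not excluded a homomer. Combining helpers can erase a rescue that one of them would deliver alone. First compare receptor plus RIC-3 against three groups that additionally receive only NRA-2, only NRA-4 or only EMC-6. Record 12 to 15 oocytes each, side by side, through at least day three. Keep a later combination only if it surpasses the strongest single addition. Rescue is not assured, but even tens of nanoamperes, reproduced in a second batch, would undermine the obligate heteromer claim and change your proposal.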